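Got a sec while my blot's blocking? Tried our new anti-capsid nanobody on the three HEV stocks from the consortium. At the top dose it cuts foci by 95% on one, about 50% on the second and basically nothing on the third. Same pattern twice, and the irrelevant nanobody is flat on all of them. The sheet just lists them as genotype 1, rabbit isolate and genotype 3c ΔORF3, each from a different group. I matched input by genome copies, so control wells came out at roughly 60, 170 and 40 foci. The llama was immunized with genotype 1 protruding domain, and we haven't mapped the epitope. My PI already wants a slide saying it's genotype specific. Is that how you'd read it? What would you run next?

Not yet, because genotype is confounded with stock preparation, and rabbit HEV is itself genotype 3. Supernatant virus is quasi-enveloped and resists neutralization, whereas lysate or fecal virus is mostly naked. Even ΔORF3 virus can be released enveloped from PLC/PRF/5 cells, so if that's the resistant stock, its capsid may simply be hidden.

Ask each group which cells they used and how they harvested, and stain infected cells with the nanobody alongside a broadly reactive anti-ORF2. Lost binding points to the epitope, so align the protruding domains. Retained binding suggests shielding or competition from free ORF2.

Then run full titrations on identically prepared lysate stocks, or strip all three, including ΔORF3 (1% sodium deoxycholate for 2 hours at 37°C, then ultrafiltration), alongside mock-treated aliquots. Retiter, match at about 100 foci per well and include a known neutralizer. Neutralization that appears only after stripping indicates shielding.

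For now, title the slide "Neutralization differs across three HEV stocks."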